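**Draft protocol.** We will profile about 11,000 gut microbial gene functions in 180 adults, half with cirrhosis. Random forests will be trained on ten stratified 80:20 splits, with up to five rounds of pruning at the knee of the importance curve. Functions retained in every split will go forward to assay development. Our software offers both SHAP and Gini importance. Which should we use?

**Comments.** This design gives each split a veto. Under such a rule, a score must rank consistently as well as sensibly, since a useful feature that dips below the threshold once is gone.

Here, a fluctuating score would leave too few functions to develop, although each classifier might perform well. Theory doesn't say which score fluctuates less. In practice, averaged Gini can give more reproducible selections than SHAP at similar AUC, which doesn't make them truer. Other labs report mixed results, so treat Gini as a starting choice to verify.

1. Fit 20 forests per training set, each with its own seed and validation subset.
2. Average the normalized Gini importances and keep functions above the knee.
3. Refit on the survivors, saving each round's list and median AUC.
4. Repeat with SHAP on identical splits, comparing how many functions are selected in ten, at least eight, and at least one.
5. Start from the round with the best median AUC. If its list is tiny, examine earlier rounds, because easily separated groups let pruning discard informative functions without lowering accuracy.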